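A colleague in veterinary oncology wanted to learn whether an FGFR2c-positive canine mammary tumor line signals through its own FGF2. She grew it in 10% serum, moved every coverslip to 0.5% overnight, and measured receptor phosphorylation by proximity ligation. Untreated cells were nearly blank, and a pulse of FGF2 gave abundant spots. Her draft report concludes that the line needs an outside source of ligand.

Every coverslip was starved, and none was stained for FGF2. Serum withdrawal can reduce a cell's own ligand, silencing a loop while the receptor still answers an FGF2 pulse. She should test cells kept in 10% serum, with sister coverslips in 0.5% for 16 hours, and compare endogenous FGF2 and basal spots per nucleus. Losing both on starvation would undermine her conclusion, whereas preserved FGF2 would make her negative credible. The concern rests on limited human endometrial evidence, and results in other cells are mixed, so her dog line needs this direct check.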